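A large score for learning to ignore a visual distractor seems to mark a gifted learner. It may instead mark someone who was badly distracted and so had more room to improve. Correlate that score with another ability, and learning can receive credit that belongs to distractibility.

Equal cytokine release from immune cells given mutant or normal bacteria seems to show equal potency. However, the cells can engulf more mutants, probably making up for a feebler response to each. Replicates may agree beautifully. Both measurements contain a second contribution that repetition leaves intact.

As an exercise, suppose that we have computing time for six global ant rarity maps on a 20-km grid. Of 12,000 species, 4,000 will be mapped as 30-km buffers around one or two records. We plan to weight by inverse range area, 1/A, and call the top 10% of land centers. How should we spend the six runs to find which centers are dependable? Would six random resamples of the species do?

The solution starts from what all six runs would share, which is a score that rises as information dwindles. Repeating such a measurement repeats its favoritism. Thin documentation boosts an ant's weight, much as distractibility boosts the learning score and uptake probably boosts cytokine release. A site with many once-collected species would shine in nearly every resample, and we would certify a collecting spot as a dependable center.

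Spend the runs on damping instead, reaching far above the 2,827 km² of one buffer. Use 1/(A + c), with c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Wide spacing matters, because several small constants can all yield the same false centers. Treat 60,000 as the provisional choice, then move to the smallest value that dims the isolated specks yet keeps small centers of known standing. List the centers that change with c.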